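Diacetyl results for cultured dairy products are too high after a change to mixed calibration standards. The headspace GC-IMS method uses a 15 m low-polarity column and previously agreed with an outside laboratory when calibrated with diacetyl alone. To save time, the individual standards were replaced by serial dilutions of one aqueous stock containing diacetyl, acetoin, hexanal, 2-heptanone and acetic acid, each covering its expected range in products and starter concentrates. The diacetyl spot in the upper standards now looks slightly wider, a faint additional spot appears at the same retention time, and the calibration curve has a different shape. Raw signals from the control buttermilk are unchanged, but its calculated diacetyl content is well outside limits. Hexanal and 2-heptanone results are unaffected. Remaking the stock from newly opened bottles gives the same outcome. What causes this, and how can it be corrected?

The likeliest cause is acetic acid coeluting with diacetyl, as the two can have very similar retention on low-polarity columns. They compete for charge and can form a mixed cluster ion, which would explain the extra spot. The upper standards therefore give too little diacetyl signal, and unchanged samples read high against that curve.

Some setups separate the pair, so confirm this on yours. Run the acid alone, then an upper diacetyl standard alone, with acetic acid at its corresponding level, and with the other three compounds only. Of the diacetyl vials, just the acid-containing one should show the extra spot and reduced response. Diacetyl impurity in the acetoin would bias results low, so it does not fit.

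The correction has three parts:

- Remove acetic acid from the stock and calibrate it separately. The other four can stay together if they reproduce the diacetyl-only curve.
- Restore the original integration windows, verify the control buttermilk, and recalculate affected results against a valid curve.
- Check diacetyl spike recovery in acid-rich products and starter concentrates, where the same suppression could cause low results.

If recovery is poor, dilute and use standard addition, or adjust samples and standards to about pH 6.5 to 7 to keep the acid out of the headspace. Revalidate after adjustment, because pH affects diacetyl formation from acetolactate. If the spots overlap and your hardware allows, a drift tube near 120 °C may pull them apart, though competition for charge remains. The fallback is a wax column, which separates the pair widely.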